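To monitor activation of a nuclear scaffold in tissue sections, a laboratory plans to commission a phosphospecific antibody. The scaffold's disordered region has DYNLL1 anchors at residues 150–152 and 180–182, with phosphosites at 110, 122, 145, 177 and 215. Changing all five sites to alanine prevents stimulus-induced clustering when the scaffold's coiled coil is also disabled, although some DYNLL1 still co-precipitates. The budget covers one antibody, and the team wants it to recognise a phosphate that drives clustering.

Most people would first restore each site in turn and choose whichever rescues clustering best.

**Question 1. Why might that select the wrong antibody target?**

Restoring a site returns its side chain as well as its ability to be phosphorylated. DYNLL1 binds a strand about eight residues long, mostly extending upstream from the anchor. Sites 145 and 177 sit five and three residues before their anchors, so either might rescue simply by repairing a binding surface. Mild defects in neighbouring motifs can add together, and with the coiled coil disabled, detectable binding may still be too weak for clustering.

**Question 2. What should the team build and measure?**

Begin by drawing footprints that cover each anchor, at least five residues before it and a small margin after it, here about 145–154 and 175–184. The borderline site, 145, counts as inside. Make the main mutant by changing only 110, 122 and 215. Make three further constructs changing only 145, only 177, and that pair.

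Measure binding and clustering with the coiled coil disabled, since an intact one could hide defects. Include the parent and a control with both anchors inactivated, and quantify partial losses. Repeat the binding measurement before and after stimulation. Lastly, compare unphosphorylated wild-type and mutant fragments for DYNLL1 binding. Evidence for such flanking effects is narrow, and this checks them directly in the team's own protein.

**Question 3. How should the outcomes guide the purchase?**

If the main mutant binds normally but fails to cluster, test its three sites individually to choose a candidate. If it clusters normally, those three are dispensable for this readout, while 145 and 177 need their own evidence. Should changing those two reduce binding and clustering together, postpone the order. Binding that ignores stimulation points toward a direct side-chain effect, and a difference between unphosphorylated fragments cannot be due to lost phosphate.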